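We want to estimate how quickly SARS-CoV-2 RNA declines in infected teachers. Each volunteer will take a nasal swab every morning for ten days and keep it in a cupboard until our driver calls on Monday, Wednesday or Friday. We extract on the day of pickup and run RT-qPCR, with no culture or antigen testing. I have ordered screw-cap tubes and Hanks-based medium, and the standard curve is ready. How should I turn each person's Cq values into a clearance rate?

First change the kit so that each swab goes straight into water already containing proteinase K. Your samples will wait zero to two days, and nasal RNases can degrade RNA in Hanks-based medium throughout that wait. The pickup schedule could then distort your curves, and enzyme added on receipt cannot restore lost RNA.

Dispense 980 µL of nuclease-free water and 20 µL of 20 mg/mL proteinase K per tube. The dilute enzyme keeps at room temperature, but schedule batches so the last tube is used within about two weeks. Within three days of swabbing, heat the unopened tubes at 37°C for 30 minutes and 75°C for 30 minutes, then purify the RNA. Treat them as infectious until inactivation is validated.

Stability evidence is limited, so first check paired patient swabs, and hold spiked nasal fluid for zero, one and three days at your warmest expected temperature.

Then regress Cq on collection day over each person's declining phase, treating nondetects as censored. At ideal efficiency, a slope of b cycles per day gives a half-life of 1/b days.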